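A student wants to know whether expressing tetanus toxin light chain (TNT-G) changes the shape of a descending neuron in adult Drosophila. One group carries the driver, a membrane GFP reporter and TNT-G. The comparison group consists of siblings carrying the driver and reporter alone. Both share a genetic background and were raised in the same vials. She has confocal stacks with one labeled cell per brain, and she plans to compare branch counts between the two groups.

**Question 1. When can a two-group toxin experiment understate a change in branching, and does that apply here?**

The risk arises when the only comparison group expresses the inactivated toxin, IMPTNT-V. Limited evidence suggests that this construct can slightly alter branching, possibly because it retains some activity. If it moves the control in the same direction as the active toxin, the gap between the groups narrows and a subtle effect can be missed. The remedy is to add reporter-only flies and compare both toxin lines with them and with each other.

This student's comparison flies carry just the driver and reporter. They make no toxin protein, so they already provide that baseline. Her planned comparison is right for her question.

**Question 2. How should she carry out the analysis?**

She should first confirm that fine branches are equally visible in both groups, since dim GFP can lower a count. She should then count dendritic and presynaptic branch points separately, because gains in one region can cancel losses in the other. For each region, she takes the TNT-G mean, T, subtracts the sibling mean, R, and reports T − R with a confidence interval. This estimates the total change and needs no adjustment. An interval that excludes zero supports a change, while a narrow interval around zero argues against one large enough to matter.

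**Question 3. If the groups differ, what can she conclude?**

She can report that TNT-G expression changes this neuron's branching, which is what she set out to learn. Explaining the change would be a further project. IMPTNT-V would then help test for general effects of transgene expression. Silencing with the potassium channel Kir2.1 would help test the role of neural activity, since the toxin might impair growth directly through vesicle trafficking. For her present question, she can go ahead with the stacks she has.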